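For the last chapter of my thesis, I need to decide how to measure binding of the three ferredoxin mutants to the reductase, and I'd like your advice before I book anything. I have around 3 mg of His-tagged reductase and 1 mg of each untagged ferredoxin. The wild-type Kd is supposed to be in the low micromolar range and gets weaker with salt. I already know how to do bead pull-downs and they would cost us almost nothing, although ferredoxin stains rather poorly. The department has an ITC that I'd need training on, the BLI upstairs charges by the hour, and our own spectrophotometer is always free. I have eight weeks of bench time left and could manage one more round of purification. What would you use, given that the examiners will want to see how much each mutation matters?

I'd use your spectrophotometer for difference titrations. Ferredoxin binding usually perturbs the reductase's flavin spectrum, giving you a solution Kd and hence a ΔΔG for each mutation. Pull-downs would lose such a weak complex during washing.

Start with wild type and about 10 µM reductase in a 0.4 ml, 1 cm path cell, at fixed temperature and low salt (say 20 mM HEPES, pH 7.5, 25 mM NaCl). Add concentrated ferredoxin in ten steps to about 60 µM, subtract a matching titration into buffer and correct for dilution. Expect small changes, around 0.01 to 0.02 absorbance units, often near 460 nm. Fit the quadratic binding equation, since the reductase concentration is near the Kd.

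Assuming typical sizes, triplicates will use most of your protein, so start that purification now. Dialyze everything together so salt differences can't mimic mutations, and report a lower limit on Kd for any mutant that won't approach saturation.

Give the pilot a week. If the signal is too small, use ferredoxin-dependent cytochrome c reduction at 550 nm, which needs very little protein and is a good complement anyway, though Km isn't Kd. ITC is worth the training only if you need true Kds and the spectra fail, as it uses a lot of protein on weak mutants. I'd skip BLI, where a small, fast-dissociating partner is awkward.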